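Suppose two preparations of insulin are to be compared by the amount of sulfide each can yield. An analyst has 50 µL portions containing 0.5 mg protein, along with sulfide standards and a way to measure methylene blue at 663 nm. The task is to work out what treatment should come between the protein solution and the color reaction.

Color reflects sulfide that is both released and retained. Release requires only alkali, so add 100 µL of 0.4 M trisodium phosphate, which varies less than NaOH. A reductant is thus unnecessary, and ascorbate, the obvious candidate, sharply cuts albumin's yield in 80 °C NaOH. Retention requires a trap present during release, hence 15 µL of 10% zinc acetate beforehand. Protein must stay dissolved, hence 50 µL of 0.5 M SDS. Release takes time, so shake capped at 95 °C for 45 minutes. The washed pellet's sulfide, in nanomoles, divided by 0.5 mg gives µmol/g.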